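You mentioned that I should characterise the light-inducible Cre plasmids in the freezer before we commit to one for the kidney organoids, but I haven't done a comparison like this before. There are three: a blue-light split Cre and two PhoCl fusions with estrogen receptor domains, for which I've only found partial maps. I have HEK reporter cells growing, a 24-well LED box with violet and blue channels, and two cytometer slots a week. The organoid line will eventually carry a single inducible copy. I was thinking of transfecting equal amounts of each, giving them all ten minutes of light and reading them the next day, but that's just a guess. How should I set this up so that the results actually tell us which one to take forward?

I'd compare them at low expression across a range of light doses, and choose mainly on dark leak versus lit switching. Heavy transfection exaggerates leak relative to a single copy, and a single ten-minute exposure could shortchange the split Cre.

First, send all three for whole-plasmid sequencing. It's cheap, takes days, and reveals the promoters, fluorescent tags and receptor variants. If the promoters differ, move them into one backbone before trusting a close result.

Check the PhoCl domain order too. ERT2-PhoCl-Cre-PhoCl-ERT2 can photoconvert yet fail to recombine in stable inducible cells, possibly because release takes two cuts, though a shortened Cre N-terminus could also be responsible. Cre-PhoCl-ERT2 switches but leaks heavily. I'd favour full-length Cre-PhoCl-ERT2-ERT2, where one cut removes both cytoplasmic anchors, and build it if neither plasmid matches.

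- Transfect 24-well plates with roughly 5, 25 and 100 ng of Cre plasmid, matched by moles. Add 50 ng of a spectrally separate marker, such as iRFP, and empty vector to 500 ng. Remember that uncleaved PhoCl is green.
- Illuminate after 24 hours. For PhoCl, try 405 nm at a few mW/cm² for 2, 10 and 30 minutes, or three 30-second pulses four hours apart if your box reaches 50 mW/cm². For split Cre, try 460 nm at 1 to 2 mW/cm², 20 seconds every two minutes, for 1, 6 and 24 hours. Measure power at the plate and check for warming.
- Run duplicates, with matching dark wells on a separate foil-wrapped plate, handled under red light. Include marker-only, constitutive Cre and light-only controls.
- Use phenol red-free medium, ideally with charcoal-stripped serum if the receptor domains are wild type. Reporter switching with 1 µM 4-hydroxytamoxifen shows whether each ERT2 fusion works independently of light.
- Read at 48 hours after illumination starts, with a viability dye, and again at five to six days, since early readings undercount switching and leak. Compare within low, medium and high marker gates at 48 hours, before the marker dilutes.

Use the first cytometer slot to find light doses at 25 ng, then titrate DNA and repeat the best conditions in three independent transfections.

Take forward whichever switches well in the low gate with little leak, ideally above 30% lit and below 2% dark. Before committing, test the best two as single inducible copies, including a week induced in darkness, and in a pilot organoid, because violet penetrates less well and is more toxic. Even tandem ERT2 leaks somewhat, so titrate a 24-hour doxycycline pulse, starting near 50 nM in organoids, and illuminate promptly after washout.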